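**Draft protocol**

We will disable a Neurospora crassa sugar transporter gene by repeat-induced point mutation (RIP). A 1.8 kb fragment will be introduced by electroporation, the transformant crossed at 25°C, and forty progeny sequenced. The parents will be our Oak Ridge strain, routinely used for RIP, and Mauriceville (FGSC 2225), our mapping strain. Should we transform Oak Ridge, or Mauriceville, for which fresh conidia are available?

**Comments**

The second option assumes that a stock good for one task is normal in other respects. Familiar stocks can harbour unrelated faults that are then charged to the experiment. Inbred control flies, for example, can hatch so poorly that they conceal a mutation's real effect on embryos.

Here, an inactive host would return intact genes, and we might blame the fragment. Mauriceville is in fact largely RIP-deficient, probably because its rid gene is mutant. It acquires about 5 mutations per cycle, compared with about 135 in proficient strains. RIP precedes nuclear fusion, and a proficient partner does not make up the loss. An engineered duplication would probably escape too, although that is inferred from native repeats.

1. Check rid in each parent, with a pilot cross wherever competence is uncertain.
2. Put the fragment into the proven Oak Ridge strain.
3. If a duplication must start in Mauriceville, cross it into the proficient background, select carriers with functional rid, and cross again.
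4. Sequence the target for C-to-T or G-to-A changes.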